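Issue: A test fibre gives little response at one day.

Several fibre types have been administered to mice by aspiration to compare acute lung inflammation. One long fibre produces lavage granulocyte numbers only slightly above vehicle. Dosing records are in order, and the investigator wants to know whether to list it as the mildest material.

Action: Withhold that label until you have seen the tissue. Lavage can underreport long-fibre inflammation enough to swap rankings, possibly because congested lung gives up few cells. For all groups, fix unlavaged lungs from identically dosed mice at the same time point. Grade each lobe blind for infiltration, early granulomas and interstitial thickening, then use both measures. Low counts with quiet tissue support a weak acute response. Low counts with marked lesions mean a tied or unresolved rank. The frequency of this error is unknown, so confirm that your long-fibre control shows up on both.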